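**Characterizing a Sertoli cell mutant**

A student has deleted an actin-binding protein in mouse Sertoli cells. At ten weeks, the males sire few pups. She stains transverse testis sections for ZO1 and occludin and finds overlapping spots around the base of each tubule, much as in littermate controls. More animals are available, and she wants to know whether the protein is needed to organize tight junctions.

Imagine slicing through a fishing net and inspecting the cut edge. You would see a row of dots whether the net was sound or badly torn. Sertoli junctions form such a net parallel to the tubule wall, so even a severely fragmented network can show basal colocalization in sections. To judge continuity, the student must view whole tubules face-on.

She should process mutants and controls together as follows.

1. Remove the tunica albuginea from a fresh testis and separate the tubules in PBS.
2. Remove interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize for 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20, and wash.
5. Block for 1–2 hours in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Incubate overnight at 4°C with antibodies to ZO1 and WT1, which marks Sertoli nuclei. Wash, add secondary antibodies for 1–2 hours, wash and mount.
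7. Acquire confocal stacks through the junctional layer and make maximum-intensity projections. Omit the far wall, which could mask breaks.

An intact network outlines the cells, whereas a disrupted one appears as disconnected pieces. Broken outlines in controls suggest handling or staining damage. Because junctions remodel with stage, she needs several regions per mouse. The fraction of cells with unbroken outlines in each mouse is a reasonable but unvalidated score. Mild defects might escape detection, and germ cell loss may affect the pattern.

Sections of the other testis can be stained for claudin-11, claudin-3 and JAM1, since the last two can move while ZO1 stays basal. Membrane contacts require electron microscopy, and sealing requires interstitial sulfo-NHS-LC-biotin injection in separate testes. Continuous ZO1 demonstrates neither.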